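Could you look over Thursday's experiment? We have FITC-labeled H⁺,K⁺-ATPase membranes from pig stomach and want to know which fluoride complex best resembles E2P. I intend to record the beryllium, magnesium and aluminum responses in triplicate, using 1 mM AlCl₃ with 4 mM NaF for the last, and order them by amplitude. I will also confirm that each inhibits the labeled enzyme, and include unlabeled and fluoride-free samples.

Replace the aluminum cuvettes with a phosphate reference. That aluminum mixture causes heavy, apparently nonspecific FITC quenching that could pass for a separate conformation. Neither blank contains both dye and complex, and the enzyme will still be inhibited, so all your checks would falsely reassure you. Use radiolabeled antagonist binding or structural analysis for that state.

Stir about 7 µg/mL membranes in potassium-free buffer with 1 mM MgCl₂ at pH 7.0 and 37 °C, exciting at 495 nm and reading at 515 nm. Run three separate cuvettes.

1. Form true E2P with 5 mM MgCl₂ and 5 mM phosphate, expecting roughly 8% brightening.
2. Add 1 mM BeSO₄ and 4 mM NaF, expecting a similar rise within seconds.
3. Add 5 mM MgCl₂ and 10 mM NaF, allowing ten minutes for a fall of roughly 8%.

Compute 100 × (plateau − baseline)/baseline, corrected for dilution and drift, and see which analog matches phosphate in sign and size. A match will not tell you whether the luminal gate is open.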